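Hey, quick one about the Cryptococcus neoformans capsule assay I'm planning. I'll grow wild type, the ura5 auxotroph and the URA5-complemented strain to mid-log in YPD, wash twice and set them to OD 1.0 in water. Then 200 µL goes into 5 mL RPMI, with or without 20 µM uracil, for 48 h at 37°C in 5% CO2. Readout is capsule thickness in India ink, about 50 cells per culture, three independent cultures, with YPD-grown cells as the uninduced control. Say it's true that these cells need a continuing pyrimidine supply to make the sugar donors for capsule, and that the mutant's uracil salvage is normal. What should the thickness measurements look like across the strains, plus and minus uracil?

You'd expect the mutant to make little capsule unless you give it uracil. RPMI supplies no pyrimidines, so once its internal pools run down, it can't maintain the UDP-glucuronic acid and UDP-xylose needed for capsule.

Could it simply die in there and look thin for that reason? It would have to die before it had a chance to induce. Capsule enlargement starts within hours, whereas pyrimidine-starved yeast generally arrest first and lose viability gradually, and yours start as healthy cells with glucose and amino acids available. Some may be dead by 48 h, but under your assumption synthesis will already have stalled, so that wouldn't change the thickness pattern.

So the expected result holds. Wild type and the complemented strain should have thick halos, roughly a few micrometres, with or without uracil. The unsupplemented mutant should have a thin rim, close to the YPD controls. With 20 µM uracil, salvage should restore its capsule to around wild-type thickness, while all the YPD-grown cells stay thinly encapsulated.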